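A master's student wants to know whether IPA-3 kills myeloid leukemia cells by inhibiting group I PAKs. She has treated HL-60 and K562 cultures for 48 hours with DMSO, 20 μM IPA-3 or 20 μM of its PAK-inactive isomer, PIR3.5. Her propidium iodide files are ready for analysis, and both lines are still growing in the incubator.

**Can she subtract PIR3.5 death as background?**
Not unchecked. In HL-60, PIR3.5 can kill most cells, far exceeding IPA-3. Evidence is limited, so compare both with vehicle at 5, 10 and 20 μM in each line, matching density and duration.

**What would toxic PIR3.5 reveal about IPA-3's mechanism?**
It would reveal nothing. Report it unsubtracted, then use an unrelated PAK inhibitor and genetic depletion.

**Were both lines equally exposed?**
Accumulation varies with line and density. Fix density, treat for one hour, and compare unstained cells' fluorescence (405 nm excitation, 450 nm emission) as (treated mean − untreated mean) / diameter³.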